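When a T cell releases its granules, the protein CD107a appears on its surface. This can reveal recognition of healthy cells even while the cytokine TNFα stays near background, probably because making cytokine requires a stronger stimulus. A screen using TNFα alone can therefore pass self-reactive cells.

A phage, similarly, may reproduce in a bacterial isolate yet form no plaque, since plaques require successive infections spreading through agar. Replicate plates will agree, and the host will still be missed. Each assay sets a hurdle beyond the activity under study, and repetition does not lower it.

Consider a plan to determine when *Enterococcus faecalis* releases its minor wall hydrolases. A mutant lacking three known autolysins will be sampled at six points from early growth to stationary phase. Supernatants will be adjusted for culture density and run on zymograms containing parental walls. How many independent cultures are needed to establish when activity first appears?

The onset is being defined by a downstream effect, so activity falling short of that effect will be absent from every replicate. Cutting the wall is the counterpart of recognition or phage reproduction, while clearing is the counterpart of cytokine or plaque. Dense cross-linking probably keeps lightly cut walls in place. An enzyme could thus seem to appear late, or never.

Settle the substrate before the sample size. Unlike the two earlier cases, this one allows the readout to be kept, because a hydrolase undetectable on parental walls can clear autoclaved cells of a less cross-linked mutant. Use Δ*ponA* Δ*pbpF* Δ*pbpZ* cells of the same background, as changing strain can cost sensitivity. Harvest them near OD600 0.3, even for testing stationary-phase samples. Pilot acid-stripped and unstripped cells at about 0.2% weight/volume beside matching parental preparations, since polymer removal can enhance or eliminate activity. Then choose the number of cultures from the variation seen on the gels that show bands.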